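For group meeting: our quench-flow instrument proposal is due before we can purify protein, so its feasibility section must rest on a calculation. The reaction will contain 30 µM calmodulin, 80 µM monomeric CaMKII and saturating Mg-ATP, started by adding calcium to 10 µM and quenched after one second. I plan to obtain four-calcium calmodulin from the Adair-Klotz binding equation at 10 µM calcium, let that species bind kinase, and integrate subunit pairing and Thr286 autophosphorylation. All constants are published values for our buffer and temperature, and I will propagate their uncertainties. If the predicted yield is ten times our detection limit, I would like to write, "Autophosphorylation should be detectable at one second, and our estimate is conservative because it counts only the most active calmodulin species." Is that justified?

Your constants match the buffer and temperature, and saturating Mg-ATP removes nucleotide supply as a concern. The word "conservative" then depends on whether your mixture can make as much four-calcium calmodulin within one second as the equation assigns it. Adair-Klotz assumes equilibrium at a stated free calcium concentration. You are adding 10 µM in total to 120 µM of sites, so free calcium will fall steeply, and even perfect packing could fill only 2.5 µM calmodulin. Most bound ions should instead sit on partly loaded molecules, and their redistribution takes time. Since phosphorylation requires two activated monomers to meet, any overcount is amplified in the rate.

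Ignoring the partly loaded species does discard some routes to product, so you have two opposing errors. Their sizes are a finding from numerical experiments, and this argument cannot supply them. The omission tends to lower yield a few times, yet the equilibrium treatment can still leave it around a hundred times too high. That is a comparison between models, unconfirmed at the bench, but it would swamp your tenfold margin, and propagating uncertainty in the constants would not expose it.

Leave the sentence out. Check your estimate against a simulation with separate binding rates for each lobe, partly loaded kinase complexes and conserved total calcium, and base feasibility on the lower end of that simulation's one-second yield.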